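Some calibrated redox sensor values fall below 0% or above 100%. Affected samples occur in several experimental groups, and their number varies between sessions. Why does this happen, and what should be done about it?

Usually this happens because the 0% and 100% references are themselves imperfect measurements. Overshoots of a few points are expected near either limit, but larger ones that vary by session suggest a calibration problem. The main causes, likeliest first, are these:

1. Reduction or oxidation was incomplete, making the range too narrow. Prepare reagents fresh and confirm plateaus with a time course. For roGFP2, 10 mM DTT and 10 mM peroxide are common starting points. HyPer7 often responds poorly to DTT.
2. The references don't match the samples. Calibrate every session with identical settings, ideally in the same cells, or otherwise within each group.
3. Weak signal, incorrect background subtraction or saturation distorts the ratios. Check sensor-free controls and apply the same intensity limits throughout.
4. Samples change during calibration through bleaching, movement or damage. Run a buffer-only control, then reduce the light or reagent exposure as needed.
5. DTT can oxidize HyPer7 in leaves with altered redox balance, giving negative values in those groups. Check its direction against buffer alone. If it raises the ratio, use the control group's endpoints throughout, provided the maxima agree, and label the scale accordingly.

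To separate these, plot raw ratios beside their endpoints by session. Shifts affecting whole sessions suggest the first two causes, outliers among dim samples suggest the third, and drifting traces suggest the fourth.

Keep small overshoots in the analysis, since clipping or deleting them biases group means. Exclude samples only on independent quality criteria, and report the numbers per group. Where calibration has clearly failed, compare background-subtracted ratios with controls from the same session.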